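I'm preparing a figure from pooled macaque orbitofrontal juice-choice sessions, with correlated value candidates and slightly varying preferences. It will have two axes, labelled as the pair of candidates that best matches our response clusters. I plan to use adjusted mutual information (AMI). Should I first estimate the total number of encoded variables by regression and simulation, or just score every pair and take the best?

Your data do invite a familiar error, in which things too close to distinguish are counted as one. Correlated variables and session differences probably merge response clusters, and AMI's overall maximum tends to give too few variables.

That misleads only when the maximum is asked to supply a number. Your figure has already fixed yours at two, and your label claims only the best match to the observed clusters. Merging may well occur, but learning that four variables are encoded would not change which pair makes that match.

Take the second route. Assign responses to the nearest signed variable for each pair, compute AMI against the clusters, and plot the highest-scoring pair.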